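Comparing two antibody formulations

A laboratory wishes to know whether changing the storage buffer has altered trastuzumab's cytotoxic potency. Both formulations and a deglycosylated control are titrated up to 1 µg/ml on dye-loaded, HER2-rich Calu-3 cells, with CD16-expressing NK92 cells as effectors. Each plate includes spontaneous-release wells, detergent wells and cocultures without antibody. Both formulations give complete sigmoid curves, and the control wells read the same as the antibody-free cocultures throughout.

Subtract the negative control in the ordinary way and compare the two curves. First convert readings to specific lysis, 100 × (sample − spontaneous release)/(maximum − spontaneous release), and then remove the control's lysis from each formulation's values.

This subtraction becomes misleading with primary CD56+ effectors. They can be so sensitive that deglycosylated trastuzumab produces roughly 40% of the parent's lysis at 1 µg/ml, and treating it as background removes real killing. Here the effectors are NK92 cells, which need much more antibody and are not expected to respond to the deglycosylated form over this range. The control's agreement with the antibody-free wells confirms it. Either set of wells gives the same baseline, and no additional controls are needed.

Fit a four-parameter logistic curve to each formulation. Within each run, calculate the difference in log EC50 and the ratio of maximum lysis, then summarize these across independent runs with confidence intervals. Judge the buffer change against the laboratory's usual acceptance limits for relative potency.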